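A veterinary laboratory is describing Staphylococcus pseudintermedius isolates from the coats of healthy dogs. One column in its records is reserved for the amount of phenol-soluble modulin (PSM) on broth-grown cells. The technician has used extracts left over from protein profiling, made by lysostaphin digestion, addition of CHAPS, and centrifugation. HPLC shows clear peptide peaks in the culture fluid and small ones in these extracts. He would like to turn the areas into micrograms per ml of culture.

A quick conversion could record these bacteria as carrying very little peptide when the preparation has simply lost it. In Staphylococcus aureus, a cleared CHAPS lysate yields less PSM than a CHAPS wash of unbroken cells.

A mass balance shows how that can happen. Call the intact wash yield W. Opening the cells makes some extra amount G available, but also causes an extra loss A, possibly by adsorption to released proteins or lipids. The lysate then yields W + G − A. Whenever A exceeds G, the supposedly fuller extract gives the smaller answer. It cannot serve as a total, and subtracting W leaves only G − A, which is no measure of internal peptide.

W is the term he can measure directly. He should pellet 5 ml of a fresh overnight culture, retain the fluid for separate measurement, and vortex the undigested cells in 300 µl of 6 M guanidine hydrochloride for 10 minutes. After 5 minutes at about 20,000g, he dries the supernatant, extracts it with 1 ml of 40% acetonitrile, and centrifuges. He then dries 800 µl, takes it up in 300 µl of water, clarifies it, and injects 100 µl.

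A starting separation uses a polymeric reversed-phase column, 0.1% trifluoroacetic acid, 1 ml/min, and 215 nm detection. Acetonitrile stays at 50% for about 32 minutes and reaches 90% over another 18. He must confirm resolution and calibrate using this species' own N-formylated standards.

The injection represents 5 ml × (800/1000) × (100/300), so W equals the measured micrograms divided by 1.33 ml.

The loss is thinly documented even in S. aureus, and its cause and reach into other species are unverified. He should therefore compare intact and digested halves of a pellet, both extracted with 2% CHAPS. A gel loaded with equal cell equivalents should also show fewer bands in his washes than in the lysate.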